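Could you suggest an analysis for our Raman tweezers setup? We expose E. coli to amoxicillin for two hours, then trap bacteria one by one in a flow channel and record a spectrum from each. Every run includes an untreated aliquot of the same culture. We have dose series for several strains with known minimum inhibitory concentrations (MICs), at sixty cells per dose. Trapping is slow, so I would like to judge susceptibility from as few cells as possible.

Give each trapped cell its own vote, however tempting it is to pool noisy spectra. Around the MIC, amoxicillin can raise nucleic-acid bands relative to protein in one cell, lower them in the next and leave a third unchanged. Pooling erases much of that evidence however many cells you trap, and a linear rule can catch only one of the two responding groups.

1. Remove the medium's background and normalise. Express every cell, treated or not, as its difference from that run's untreated mean.
2. Plot histograms of the leading principal component scores. Retain both tails, since these may be your responders.
3. Using susceptible strains, teach a support vector machine to distinguish inhibitory-dose cells from untreated ones. Use the full differences and the kernel exp(−γ‖d−d′‖²), tuning on training data only.
4. Report susceptibility when most cells at the susceptible breakpoint are classed as affected.
5. Start with eleven treated cells and eleven controls, then subsample both groups to find where calls stabilise.

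Those numbers may not transfer to tweezers. Test on days excluded from training, including resistant strains, and run averaging alongside for comparison.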